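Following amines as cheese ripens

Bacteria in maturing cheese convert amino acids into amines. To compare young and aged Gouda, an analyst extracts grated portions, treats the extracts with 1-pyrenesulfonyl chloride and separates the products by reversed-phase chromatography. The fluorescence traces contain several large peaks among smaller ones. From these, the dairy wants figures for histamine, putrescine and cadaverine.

A quick report allotting one peak to each amine could miss much of histamine's signal and overstate cadaverine. Linear polyamines do elute singly, but completely labelled histamine can occupy three distant positions, each with the same two-label mass and excimer fluorescence. Two resemble early impurities, while the third closely follows cadaverine.

Support for this pattern is limited, so map it locally. Chromatograph histamine alone at several levels, marking every excimer peak that increases above the reagent blank. Separate the last from cadaverine to a resolution of at least 1.5, then total the marked areas for standards and cheeses.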